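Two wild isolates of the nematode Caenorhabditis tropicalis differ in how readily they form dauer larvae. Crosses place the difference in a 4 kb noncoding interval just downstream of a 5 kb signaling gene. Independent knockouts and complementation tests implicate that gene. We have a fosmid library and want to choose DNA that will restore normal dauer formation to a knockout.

A mapping signal arises where the parents differ in sequence and that difference changes the trait. An essential enhancer that is identical in both parents gives no signal. A transgene, however, needs every essential element, shared or variable. The interval therefore sets no outer boundary on either side.

With those boundaries unknown, allow generous margins:

Span = upstream flank + gene + downstream flank.

Flanks of 25–40 kb give 55–85 kb here. A fosmid holds about 35–40 kb, so you need two or three overlapping clones, which can recombine within an array.

Co-inject them first, at about 10 ng/µL each with a fluorescent marker. In parallel, inject each fosmid alone, a compact construct and the marker alone. Assay three or more independent lines per mixture at least three times each. If only the combination restores dauer formation, trim both ends and check that disrupting the gene abolishes rescue.

These margins are borrowed from one C. elegans locus, so let trimming establish what your species needs.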